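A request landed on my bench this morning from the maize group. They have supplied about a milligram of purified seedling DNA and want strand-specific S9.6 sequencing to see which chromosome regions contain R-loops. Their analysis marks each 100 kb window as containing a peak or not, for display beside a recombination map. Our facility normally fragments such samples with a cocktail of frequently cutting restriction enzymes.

My first question is whether anyone will interpret the peak edges. The antibody brings down DNA flanking a hybrid, so restriction digestion broadens peaks and leaves most of their edges at cut sites. If the group wanted junction coordinates, I would use mung bean nuclease, which cuts there while preserving the hybrid, and I would avoid S1, which can put boundaries in the wrong place.

But they are scoring 100 kb windows. Our restriction fragments are tiny on that scale, so trimming peaks would hardly ever change a score. There is also DNA to spare. The normal protocol is right for this job.

1. I'll check that the DNA is intact and ask how it was extracted, since harsh handling or RNase exposure can cost us hybrids.
2. I'll digest each replicate with our cocktail at 37 °C in the recommended buffer, then run a little on a gel to confirm fragmentation.
3. I'll split each digest, treating one portion with RNase H and incubating the other without it. This will tell me whether enrichment depends on RNA–DNA hybrids.
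4. I'll purify both portions with phenol-chloroform, sonicate to about 250 bp and reserve some as input.
5. I'll immunoprecipitate with S9.6, wash the beads and elute, handling all portions alike.
6. I'll build single-stranded DNA libraries and sequence them along with the input.
7. I'll align the reads, separate the strands and call peaks against input. Maize is highly repetitive, so I'll flag windows with poor unique coverage as uncertain.
8. I'll keep peaks that recur across replicates and disappear after RNase H, then mark the windows containing them.

When I hand over the table, I'll describe the peaks as regions that contain R-loops, so that nobody later reuses their edges as junction positions. Everything I need is in stock, and I can set up the digests this afternoon.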